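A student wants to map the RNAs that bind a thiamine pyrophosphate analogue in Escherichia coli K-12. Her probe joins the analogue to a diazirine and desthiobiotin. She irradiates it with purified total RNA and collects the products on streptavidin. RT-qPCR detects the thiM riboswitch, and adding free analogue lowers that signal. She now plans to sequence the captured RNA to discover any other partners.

The usual approach is to trust a pretagged probe once its target competes away, but this leaves unrelated capture unmeasured.

**1. How could sequencing miss thiM?**

The tag or linker seems to bind RNA weakly, and irradiation preserves those contacts. Genuine, competable binding can then be swamped by other captured transcripts.

**2. What should she change?**

She should crosslink with a small alkyne probe, precipitate the RNA, and click on desthiobiotin azide before capture. Although about half the material may be lost, the tag is absent while crosslinks form. She should sequence triplicates against a matched diazirine-alkyne without the analogue.

**3. How can she check selectivity beforehand?**

She should measure thiM and two unrelated transcripts across 10–100 µM probe. With a reserved input fraction f, percent input is 100 × f × 2^(Ct_input − Ct_pulldown). The best dose maximises the ratio of thiM to unrelated recovery. Competitor should reduce only thiM, and the control should capture very little. These checks matter because the approach has support from only one ligand–riboswitch pair.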